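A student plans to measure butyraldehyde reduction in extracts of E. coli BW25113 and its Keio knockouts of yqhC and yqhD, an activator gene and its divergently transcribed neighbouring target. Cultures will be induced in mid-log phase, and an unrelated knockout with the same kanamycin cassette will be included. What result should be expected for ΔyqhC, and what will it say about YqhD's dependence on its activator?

Model answer: A general effect of the resistance marker is the usual concern, but the unrelated knockout controls for it.

More important is that a single lesion, close to other working parts, is being treated as selective. Any collateral loss will be added to the apparent importance of its target. Thus an influenza polymerase mutant made to lose cap binding also loses a host partner, which probably contributes to a mobility change wrongly assigned to cap binding.

Here the collateral loss is a matter of record: Keio ΔyqhC lacks the first part of yqhD. Its activity should therefore be low, roughly like that of ΔyqhD. Dependence will look complete, and would do so even if it were really zero.

The result should be reported as a combined disruption. To measure regulation, the student must map the deleted interval from the construction primers, rebuild the deletion inside yqhC without touching the target or its control region, and verify the junctions. Assuming equal background activity, the dependent fraction is then (parent − rebuilt mutant)/(parent − ΔyqhD).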